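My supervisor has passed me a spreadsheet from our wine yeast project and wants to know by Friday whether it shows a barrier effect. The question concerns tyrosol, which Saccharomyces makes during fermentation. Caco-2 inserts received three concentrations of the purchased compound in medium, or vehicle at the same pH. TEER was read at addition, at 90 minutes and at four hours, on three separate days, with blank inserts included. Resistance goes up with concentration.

Live yeast on Caco-2 cells tend to raise TEER for about the first six hours regardless of junction state, perhaps by building up on the surface. An early, dose-dependent rise in a yeast project therefore makes me check what went into the wells. Had it been living cells, I'd need tracer flux before saying anything about tightening.

These wells got purchased tyrosol in solution. There were no yeast to settle or multiply, so that concern doesn't apply and I can analyze the resistance normally.

I'll subtract the blank, multiply by membrane area and express each insert as a percentage of its own first reading. Then I'll compare each concentration with vehicle at the same time point, averaging inserts within a day and treating the days as my independent replicates. The vehicle wells account for solvent and handling, and the pH is already matched.

If the increase holds across days, I'll report on Friday that tyrosol raises TEER in a concentration-dependent way, consistent with a tighter barrier in this model.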